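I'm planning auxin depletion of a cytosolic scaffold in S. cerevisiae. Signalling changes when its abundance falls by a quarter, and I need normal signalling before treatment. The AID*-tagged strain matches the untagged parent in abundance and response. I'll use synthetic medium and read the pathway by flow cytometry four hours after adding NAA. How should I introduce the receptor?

Tag interference is what people usually fear, but your comparison with the parent covers it.

You need a switch that does very little until triggered. It is easy to choose one by reasoning from its construction, or from its record in another organism, but neither reliably predicts its background activity in your cells.

Skp1-TIR1 sounds like the aggressive option, given easier ligase assembly and better depletion in fission yeast, so you might pick plain TIR1 to be gentle. In budding yeast that would probably disturb your untreated controls, because the ranking is reversed. Why remains unknown.

Integrate Skp1-TIR1 under a medium-strength promoter. It leaves reporter baselines almost untouched, whereas plain TIR1 takes off roughly 30%, more than you can afford. The fusion is slower, needing about three hours for near-complete cytosolic depletion rather than two, but your schedule allows that. Confirm that uninduced abundance and signalling match the receptor-free tagged strain, then add 1 mM NAA in early log phase and check depletion at four hours.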